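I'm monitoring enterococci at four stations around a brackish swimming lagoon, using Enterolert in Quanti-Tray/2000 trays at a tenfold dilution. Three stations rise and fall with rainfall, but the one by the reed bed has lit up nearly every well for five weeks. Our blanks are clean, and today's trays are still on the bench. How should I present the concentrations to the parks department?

A quick report could declare the reed bed heavily contaminated when something else is making its wells glow. Other bacteria can cleave the substrate, and a resident population could fill that station's trays every week while the other stations read correctly. Clean blanks cannot tell you what grew.

Keep today's trays. From every one, randomly choose fluorescent wells of both sizes, streak them under appropriate containment, and identify the growth with a validated test for enterococci. If all n wells confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), or 74% for ten.

Where every tested well confirms, report the most probable number (MPN) and how many wells you checked. Where any fails, test the remaining positives, look up the MPN from confirmed large and small wells, and apply your dilution factor. Otherwise, call that tray unquantifiable. MPN is nonlinear, so multiplying it by the confirmed fraction won't work.

Tell the department that the earlier readings are presumptive, and resample. The reed bed may really be contaminated, but that needs evidence from its own wells.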